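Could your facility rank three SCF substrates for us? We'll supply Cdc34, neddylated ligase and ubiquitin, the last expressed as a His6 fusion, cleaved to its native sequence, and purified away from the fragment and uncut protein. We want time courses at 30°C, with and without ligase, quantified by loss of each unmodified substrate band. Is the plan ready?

The fusion caught my eye, because an attachment on a working molecule can block contacts and mimic low activity. An enzyme reporter on the wrong end of a bacterial protein, for instance, can hinder its delivery into host cells, possibly by masking a signal. In your type of assay, His6 on ubiquitin can hold back one substrate while sparing another, distorting their order.

That requires the tag to be on the ubiquitin during the reaction. Yours comes off during purification, so all three substrates will meet the native protein.

We can proceed as written. We'll use 75 µM of your ubiquitin with 0.2 µM substrate, and rank the initial rates of ligase-dependent conversion.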